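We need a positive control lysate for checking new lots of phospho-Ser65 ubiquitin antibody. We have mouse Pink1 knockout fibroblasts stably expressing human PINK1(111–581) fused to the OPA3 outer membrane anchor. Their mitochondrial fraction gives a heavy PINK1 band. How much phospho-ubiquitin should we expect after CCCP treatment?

Expect little or none. Phosphorylation depends on PINK1 abundance multiplied by the fraction activated, and your band measures only abundance. Activation appears to require delivery through the TOM import complex, plus an intact helix, starting at Ile111, packed against the C-terminal extension. Your anchor keeps the helix but bypasses TOM, so the product can stay near zero after depolarization.

Make the lysate from depolarized cells expressing full-length PINK1 instead. Evidence on anchors is narrow and labs' results are mixed, with some reporting Parkin recruitment, so blot both lysates before scaling up.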